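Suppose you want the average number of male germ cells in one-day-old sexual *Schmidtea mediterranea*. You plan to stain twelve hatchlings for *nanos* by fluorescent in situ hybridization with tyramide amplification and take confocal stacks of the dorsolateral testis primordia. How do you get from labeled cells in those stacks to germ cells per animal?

Every cell with *nanos* signal enters the tally, so N = D + U, where D cells also show the germ cell and neoblast marker *piwi-1* and U cells do not. With f as the coexpressing fraction, D = fN.

In the anteroventral region at this age, f is about 0.4, and N probably overstates the female germline. Your stacks, however, are dorsolateral, where *nanos*-positive cells all express *piwi-1*. Thus f = 1 and D = N.

Count each *nanos*-positive cell once, sum both sides, and average over the twelve animals.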